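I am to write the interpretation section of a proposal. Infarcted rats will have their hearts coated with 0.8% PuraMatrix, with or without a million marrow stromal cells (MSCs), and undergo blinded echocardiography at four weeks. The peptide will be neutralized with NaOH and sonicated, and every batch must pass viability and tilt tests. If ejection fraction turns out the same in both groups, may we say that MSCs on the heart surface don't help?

That claim assumes that the treatment stayed where we put it, and our only evidence would come from the bench, using a gel formed and fragmented in advance. Fragments can rest on a stationary surface without being bound to each other. Lasting attachment to moving tissue probably requires setting in contact with it.

Our NaOH step makes aggregates and costs viability. Sonication brings the viability back, so both batch tests would pass, but almost all of this material leaves a beating heart within an hour. The comparison would be biased toward no difference, and we could dismiss a therapy that the rats had barely received.

A null result would say little, so I will change the method to unneutralized peptide. At 0.8–1.0% it stays on the heart, and MSCs tolerate its pH of 4–5 for an hour. Per rat, we will make 26 µL of 2.5% stock up to 40 µL with concentrated sucrose (about 10% sucrose), then mix in cells in 40 µL Hanks' balanced salt solution at surgery. Before the main study, we will confirm one-hour retention of labeled cells in closed chests.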